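Can a poor contestant win simply by being present in quantity? In an iodine-driven coupling that makes guanidines, the base tetramethylpiperidine looks too bulky to interfere. Nevertheless, it consumes the reactive intermediate meant for the intended secondary amine, and the yield falls.

Cells offer a less certain example. A compound added outside can slow the export of another through the transporter OCT1, even when it barely occupies the outer site. Possibly it builds up inside and blocks the exit route. Each case suggests that one participant suffers when another uses something they both need.

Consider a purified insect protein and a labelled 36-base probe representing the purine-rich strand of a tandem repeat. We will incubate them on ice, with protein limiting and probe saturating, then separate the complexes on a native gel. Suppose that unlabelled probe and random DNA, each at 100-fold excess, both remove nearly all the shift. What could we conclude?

The readout follows one claimant on a small supply while another is far more plentiful. Under those conditions, losing says little about which binds better. The protein is shared as the intermediate or transporter is, and random DNA is the intruder. A competitor that binds ten times more weakly still removes about 91% of the signal, so the gel understates preference and invites the label "nonspecific".

We could conclude only that the protein binds DNA, including unrelated DNA in excess. It might still be strongly selective, although how often this happens is unknown. A chemist can change the base, but changing our random competitor would leave the pyrimidine-rich strand untested, and that could be the real target. Measure affinities directly for both strands separately, the duplex, and composition-matched scrambles of equal length. Fit each titration, compare apparent dissociation constants, and give only a lower bound on the constant where binding is too weak to fit.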